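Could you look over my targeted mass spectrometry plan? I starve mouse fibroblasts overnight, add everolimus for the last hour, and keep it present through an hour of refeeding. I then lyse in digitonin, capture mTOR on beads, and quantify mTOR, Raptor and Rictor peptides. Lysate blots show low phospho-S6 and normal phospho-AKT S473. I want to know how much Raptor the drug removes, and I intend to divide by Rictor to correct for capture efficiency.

Your peptide signals come from proteins that stayed attached to mTOR through lysis and washing. Phospho-AKT comes from the balance of kinase activity, phosphatases and feedback in the cell. Two hours of everolimus can leave that balance intact while lowering recovery of both Rictor and Raptor. Dividing by Rictor could therefore shrink or erase your Raptor effect.

1. Use captured mTOR as the denominator. For each partner, calculate (partner / mTOR) with drug, divided by (partner / mTOR) with vehicle. Expect both values to be below 1.
2. Collect at least four matched biological replicates, and blot the same lysates for both phosphoproteins.
3. Add starved cells. Refeeding itself raises Rictor recovery, so this baseline helps separate a blocked rise from loss of existing complexes.
4. Confirm any drop by capturing Rictor and measuring the mTOR that accompanies it.

Describe the result as reduced recoverable association, since weakened complexes might separate only during extraction. The evidence covers few cell types and buffers, so let your own replicates establish the size of the effect.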